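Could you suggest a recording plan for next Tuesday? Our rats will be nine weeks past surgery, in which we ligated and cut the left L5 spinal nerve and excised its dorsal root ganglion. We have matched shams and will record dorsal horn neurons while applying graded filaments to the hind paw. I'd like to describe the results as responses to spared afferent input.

That description is sound. After ligation and cutting alone, L5 axons can slip around the tie in a faint, translucent strand, restoring sciatic conduction by two weeks and paw contact by three to four. You removed the ganglion, however, so its sensory neurons are gone and cannot regrow.

Go ahead without re-cutting. Match spinal level, recording depth and anesthesia between groups, apply identical forces at a consistent site in L4 territory, and subtract background firing. Compare the force-response curves with those of shams, accounting for multiple neurons per rat, and attribute the evoked input to spared afferents.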